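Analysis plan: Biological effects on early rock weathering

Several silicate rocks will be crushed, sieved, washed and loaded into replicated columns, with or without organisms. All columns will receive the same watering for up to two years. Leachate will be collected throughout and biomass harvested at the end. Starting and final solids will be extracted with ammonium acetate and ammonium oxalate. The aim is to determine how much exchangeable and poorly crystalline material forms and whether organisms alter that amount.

The natural first step would be to deduct the unreacted rock's yield from each final yield. However, that background shrinks during leaching, apparently as surfaces damaged by crushing dissolve. The deduction understates secondary formation and can turn negative, even with washed grains.

Our primary comparison will therefore be each biological treatment minus abiotic columns of the same rock leached for the same duration. This measures a relative effect and cannot give absolute formation.

All solids will be extracted identically. Moles will equal (sample molarity − blank molarity) × extract volume × column dry mass / subsample dry mass. Initial and final pools will appear together under their reagent names, and their difference will be termed net change in extractability. Leachate export less inputs, plus biomass uptake, will stand separately as minimum release.

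If conductivity shows an early pulse, spare columns will be sampled once it subsides. This alternative baseline is untested and misses early precipitates.

Claims of secondary phases will require evidence from grain surfaces and extract element ratios, since supersaturation alone is insufficient. Failing that, formation will be reported as unresolved.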